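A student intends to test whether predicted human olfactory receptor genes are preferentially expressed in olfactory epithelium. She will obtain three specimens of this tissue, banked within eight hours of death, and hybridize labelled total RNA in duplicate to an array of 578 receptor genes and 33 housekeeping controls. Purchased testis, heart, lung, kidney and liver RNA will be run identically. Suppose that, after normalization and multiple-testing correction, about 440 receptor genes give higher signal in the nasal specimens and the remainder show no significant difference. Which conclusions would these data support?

Let's start with what went into the tubes. Human olfactory epithelium is patchy and interspersed with respiratory epithelium, so we might worry that the post-mortem specimens contain few sensory neurons. Which way would that push us? Missing neurons, or RNA decay during those eight hours, would weaken receptor signals. To explain our result, the wrong tissue would have to express hundreds of olfactory receptors above five other organs, which is very unlikely. Some respiratory admixture is probable, but it would mostly cost us weakly expressed genes. Measuring olfactory marker protein RNA would be an easy confirmation.

Next, could the nasal arrays simply be brighter, given that we are comparing banked specimens with purchased RNA? We would need a systematic offset that survived normalization. Labelling and hybridization are identical, and the 33 housekeeping genes let us check for such a shift. Provided we scale on those controls, and avoid assuming that most receptors are unchanged, we have little reason to suspect one. A strongly one-sided result is just what specialized sensory tissue should give.

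So we can conclude that about 440 of 578 predicted receptor genes, roughly 76%, are preferentially expressed in olfactory epithelium relative to these five tissues, supporting the student's hypothesis for most of the family. We cannot call the other 138 or so silent, because they may be rare, poorly probed or similarly expressed elsewhere. Nor have we shown that the enriched genes are exclusive to the nose or encode functional odorant receptors.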